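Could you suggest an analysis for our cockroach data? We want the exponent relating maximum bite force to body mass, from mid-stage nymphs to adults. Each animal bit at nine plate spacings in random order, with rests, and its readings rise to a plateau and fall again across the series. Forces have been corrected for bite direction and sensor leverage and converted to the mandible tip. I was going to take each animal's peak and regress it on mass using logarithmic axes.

Your plan is sound. Opening angle causes trouble when animals are tested at just one or two gapes and their peaks have to be inferred. The best angle may shift with size, so different sizes can deliver different fractions of their capacity, and one shared correction curve can make the bias worse.

You took every cockroach through its own rise and fall in force. Its peak is therefore already measured, wherever that peak lies, and no angle correction is needed.

1. Extract one peak per animal, applying the same rule throughout. Your geometric corrections already make these values comparable.

2. Fit log(peak force) = a + b log(mass), with each animal contributing one point.

3. Inspect the residuals for curvature, unequal spread and unusually influential individuals.

4. Report b with its confidence interval. If you want to test geometric similarity, compare it with two-thirds.

In your methods, list the spacings and state that they bracketed each individual's maximum. You can go straight to the regression without scanning heads or fitting a muscle model.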